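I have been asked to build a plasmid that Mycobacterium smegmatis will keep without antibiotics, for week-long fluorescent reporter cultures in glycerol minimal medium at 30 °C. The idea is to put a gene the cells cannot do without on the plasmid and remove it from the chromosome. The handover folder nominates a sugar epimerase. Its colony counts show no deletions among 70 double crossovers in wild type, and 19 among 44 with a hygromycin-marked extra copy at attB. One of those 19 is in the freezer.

The whole design depends on cells ceasing to grow when they lose the epimerase. Do these counts show that? To be counted, a deletion had to arise, hold its own among wild-type cells and survive sucrose. The extra copy might have helped with any of that while being unnecessary for ordinary growth. If so, plasmid-free cells would multiply happily in our cultures. Little is known about how often such counts mislead, so I need to check this gene by taking its last copy away.

First I'll confirm that the frozen strain lacks the native gene and has its only intact copy at attB.

Next I need two kanamycin-marked vectors for that site, one empty and one encoding the epimerase. I'll electroporate equal amounts into the same batch of cells. Without the second vector, I couldn't tell a lethal loss from a failed exchange.

I'll plate on glycerol minimal agar at 30 °C, since that is where the plasmid must be kept. The plates get kanamycin only, as hygromycin would select for the very copy I want gone. I'll keep them long enough for late colonies.

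Then I'll patch for hygromycin sensitivity. Anything resistant to both drugs probably still has the gene. Candidate nulls need PCR and a Southern blot to exclude an intact copy anywhere. For each vector, I'll divide verified swaps by micrograms of DNA used.

If only the epimerase vector swaps in, the requirement is well supported and I can start building, with regulated depletion as corroboration. If nulls turn up very rarely, I'll sequence them for suppressors. If neither vector swaps in, I have no answer and must use depletion instead.

If both swap in about equally, we need another gene. I would still passage the null without antibiotic, screen for vector loss to get an unmarked strain, measure its growth and complement any defect.

Today's update will give the counts and say that deletion has so far needed a second copy, which fits a growth requirement but leaves it unproven until that copy is removed or depleted.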